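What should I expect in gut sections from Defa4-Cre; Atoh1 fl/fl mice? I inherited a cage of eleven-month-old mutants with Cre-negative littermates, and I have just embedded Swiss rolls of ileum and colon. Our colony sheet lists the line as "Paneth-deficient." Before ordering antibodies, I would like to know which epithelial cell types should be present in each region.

Best answer: The usual reasoning is that Defa4-Cre targets Paneth cells, so only those disappear. That can serve in young adults, but at eleven months it overlooks entire lineages. Goblet and enteroendocrine cells also require Atoh1, and this cross loses small intestinal secretory cells broadly with age.

Expect an ileum made mostly of enterocytes, with Paneth, goblet, and enteroendocrine cells scarce or absent. Leave ileal tuft cells as an open question, because they can develop without Atoh1. The colon should keep its colonocytes, goblet, enteroendocrine, and tuft cells, and it normally has no Paneth cells.

Order antibodies against MUC2, chromogranin A, and DCLK1 as well as lysozyme, since lysozyme alone would simply appear to confirm your colony sheet. Each mouse's colon is a positive control for the first three. Count cells per crypt-villus unit against the littermates, then add younger mutants with their own controls to find when the loss widens.

The evidence is qualitative and comes from mice that also overexpressed TNF, so let your own counts settle timing and completeness.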